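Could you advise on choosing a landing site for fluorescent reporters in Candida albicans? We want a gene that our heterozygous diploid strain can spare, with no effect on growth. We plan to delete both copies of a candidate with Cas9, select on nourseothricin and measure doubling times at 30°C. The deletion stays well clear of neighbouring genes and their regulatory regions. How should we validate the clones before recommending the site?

Damage to the neighbours is the usual worry, but your deletion leaves them ample room. I would think more about the fact that you can only assess cells that have come through the change and multiplied. If a change is costly, growth favours any cell that has escaped the cost, and the stock ends up different from what you designed. Root bacteria give a loosely related warning: some shed a marker plasmid when grown without antibiotic, so a strain assumed to be uniformly marked gets undercounted.

Your cells can't shed a deletion, but they can lose the differences between their paired chromosomes. In Candida, independent, PCR-confirmed nulls can all carry this loss of heterozygosity across most of a chromosome, possibly because only such cells survive. You could then recommend disrupting a gene that the parent needs. Matching clones would establish neither that it is dispensable nor that their doubling times reflect the deletion.

Sequence the genomes of the immediate parent, every null, and some single-allele deletions and other edits made the same way. At sites heterozygous in the parent, look for runs where the alternate read fraction moves from about 0.5 to 0 or 1. Equally frequent runs in the controls implicate your procedure, while runs confined to nulls suggest selection. Recommend the site only if normally growing nulls keep the parent's heterozygosity and have no other suspect changes.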